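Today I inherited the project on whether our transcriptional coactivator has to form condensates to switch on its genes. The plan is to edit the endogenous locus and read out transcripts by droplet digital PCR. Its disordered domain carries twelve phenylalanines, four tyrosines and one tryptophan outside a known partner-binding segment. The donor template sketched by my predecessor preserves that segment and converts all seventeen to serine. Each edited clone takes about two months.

If those clones lose transcription, will I know why? I will not, because any of three residue types could be making an unmapped contact. TDP43 shows the danger. Its flanking tryptophans matter for exon skipping but are dispensable for droplets, so preserving its helix is insufficient. Its phenylalanines alone can become serines, removing condensation with splicing mostly intact. The same reasoning applies to a knock-in, although I must discover which type is expendable here.

My first donor will therefore change only the twelve phenylalanines, the commonest type. I will add further substitutions only if condensation survives. Tyrosine-only and tryptophan-only variants go in parallel, since one that condenses but cannot activate would point to another role.

Before committing two months, I will screen tagged plasmids at comparable nuclear concentrations and test purified full-length protein with and without RNA. In edited clones, I will verify protein abundance and measure several target transcripts against a reference gene, using wild type and a domain deletion as benchmarks.

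Preserved activation without condensates would argue against a requirement. Lost activation would leave the question open.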